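A molecule of 1,3-diaminopropane has two reactive ends, with which it can join two acetoacetate-bearing polymer chains. Adding it raises the material's softening temperature until the reacting groups roughly balance. A large surplus lowers that temperature again, probably because singly attached linkers curl into rings and waste the sites.

In zebrafish embryos, one pulse of the regulatory protein Etv2 activates a blood vessel marker in muscle. Four pulses leave almost no marked muscle cells, perhaps because cells die or need the protein to disappear. The mechanisms differ, but in each case an input that creates the product also defeats it in excess.

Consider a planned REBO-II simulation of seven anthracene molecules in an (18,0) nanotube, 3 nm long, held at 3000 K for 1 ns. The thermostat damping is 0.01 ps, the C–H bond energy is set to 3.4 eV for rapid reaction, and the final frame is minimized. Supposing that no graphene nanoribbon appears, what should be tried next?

Failure invites a stronger push, but a poor yield can lie on either side of a peak. Bond weakening is the input here, like linker or pulses, and flat ribbon is the output. Its particular cost is the hydrogen that caps the edges. At 3.4 eV the carbon is probably already closing into cages or inner tubes, and further weakening would make anthracene seem a useless precursor.

The next run should therefore have stronger bonds, within the narrow range of 3.7–4.0 eV. Return to standard parameters and change only the attractive C–H exponent β, from 1.4344 to 1.54 Å⁻¹ (3.8 eV). Explore 1.50–1.57 in increments of 0.01, seeking many hexagons, a nearly planar product and around 0.3 bound hydrogens per guest carbon. Raise β if hydrogen-rich fragments persist, and lower it if bare edges curl.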